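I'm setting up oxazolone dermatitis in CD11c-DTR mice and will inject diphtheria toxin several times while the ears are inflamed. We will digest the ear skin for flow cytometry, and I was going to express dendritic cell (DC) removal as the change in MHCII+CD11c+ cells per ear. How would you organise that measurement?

Count XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs separately, against wild-type mice given identical oxazolone and toxin. Exclude macrophages with MerTK, keeping the other CD64+ cells. In fungal allergic lung, repeated CD11c-directed depletion raises CD64+ DCs enough to hide conventional DC losses in your proposed gate. That is not established in skin, so examine each subset's number and proportion beside your total. If subsets and total fall without a CD64+ gain, nothing is masked. If conventional subsets fall while CD64+ DCs rise, conclude that the toxin acted and report both.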